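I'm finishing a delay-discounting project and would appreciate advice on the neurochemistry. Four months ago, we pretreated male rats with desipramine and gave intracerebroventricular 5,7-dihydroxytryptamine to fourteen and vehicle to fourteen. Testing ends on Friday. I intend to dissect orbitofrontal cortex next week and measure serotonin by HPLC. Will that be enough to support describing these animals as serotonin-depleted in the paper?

Yes, provided the assay shows the expected deficit. A four-month interval would worry me after an infusion into orbitofrontal cortex itself. Such lesions leave most raphe cell bodies intact, and local serotonin can be back at control levels in roughly three months. Your infusion was intracerebroventricular, which damages the cell bodies too. Depletion by that route generally outlasts testing, so you have no need to operate on extra rats for an earlier measurement.

Collect both groups next week as intended, alternating treated and vehicle animals, and freeze the samples quickly. Balance the groups across HPLC runs. Compare their raw serotonin concentrations, and report the percentage reduction with a confidence interval. A loss on the order of 80% or more is a reasonable expectation, although your own measurements must establish it for your dose. Quantify noradrenaline and dopamine to assess selectivity, and follow your prespecified rule for incomplete lesions.

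In the paper, describe the depletion as widespread, because this route cannot attribute a change in discounting to orbitofrontal cortex alone.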